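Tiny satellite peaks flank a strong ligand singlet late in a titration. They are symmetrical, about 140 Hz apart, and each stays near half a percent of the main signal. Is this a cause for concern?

No, these are almost certainly carbon-13 satellites, and they are entirely normal. About 1.1% of carbon is carbon-13, which splits the signal of its attached protons into a doublet, with each line at about 0.55% of the main peak. Your 140 Hz separation is a typical one-bond coupling, particularly for a methyl group on nitrogen or oxygen. They appear late in the titration because the ligand is now concentrated enough to lift them above the noise.

An impurity or a slowly exchanging bound form would be very unlikely to give a symmetrical pair with that spacing and intensity. Spinning sidebands are also symmetrical, but you would need to be spinning at about 70 Hz for the first pair to land there, well above the usual 20 Hz.

You can carry on with the titration and read chemical shifts from the central line as usual. If you are integrating, either include the satellites for every signal or exclude them throughout, although the difference is only about 1%.

They only become a nuisance when one overlaps a weak signal you are following. At a 50-fold ligand excess, each satellite of a methyl singlet has about 80% of the area of one receptor proton, so it is easy to pick the wrong peak. Check any automatic peak picking 70 Hz either side of the singlet, which is 0.14 ppm at 500 MHz.

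If there is an overlap, the easiest fix is to follow another resonance. Otherwise, record the proton spectrum with carbon-13 decoupling, which collapses the satellites into the main peak and also confirms their identity. Use your facility's standard parameters, since decoupling over a long acquisition can warm the sample and move your peaks.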